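Dear student,

Three species, with one sequence apiece, can give decisive statistical support for a trickle of ancient interbreeding. Other trios can agree, and still the support may vanish when all the species are analysed together, possibly because population sizes are poorly estimated. Which verdict is right remains unknown.

Similarly, a bead carrying opposing molecular motors can pull the same way again and again when held against its track. Lift it, let it tumble, and it may reverse. Probably the same few motors were doing all the pulling. Both results look secure because the repeats never disturb the arrangement that produced them.

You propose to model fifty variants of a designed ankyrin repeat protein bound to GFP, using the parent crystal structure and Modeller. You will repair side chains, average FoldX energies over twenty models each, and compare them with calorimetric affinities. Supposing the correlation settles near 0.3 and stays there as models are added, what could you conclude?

Your plateau would come from repeating a single procedure. That removes scatter while preserving whatever the procedure gets consistently wrong. Your twenty models correspond to the agreeing trios, or to successive pulls, and Modeller to the small species set, or the bead's one placement. If its structures hide the differences between variants, you would underrate FoldX, and feel sure of it.

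You could conclude only that FoldX on Modeller structures ranks these variants poorly. For antibodies, moving to Rosetta can roughly double the correlation, possibly because it samples more conformations, and side-chain repair doesn't close the gap. The evidence is thin and doesn't cover your scaffold, so please test it. Build twenty Rosetta models of each variant and the parent, keeping the template and subsequent preparation the same. Compare the two builder–score pairs by resampling variants, and confirm the better one on variants you have held back.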